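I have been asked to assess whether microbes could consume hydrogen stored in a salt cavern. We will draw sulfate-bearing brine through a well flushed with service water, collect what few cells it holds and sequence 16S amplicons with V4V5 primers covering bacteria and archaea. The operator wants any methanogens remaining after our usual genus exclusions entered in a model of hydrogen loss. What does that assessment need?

First I must sequence a few extraction and no-template blanks with the brine's reagent lots and V4V5 primers, whether or not they give bands. Methanogens show up in blanks in subsurface work, possibly introduced in the laboratory. Our exclusions would pass any unlisted methanogen regardless of source, and I could end up modelling hydrogen consumption by a population the cavern never held. Suitable brine chemistry would only make that mistake more convincing.

I will also collect field blanks and service water, which may help distinguish what we bring down the well. Blanks from our last job will not do, as their contents change between projects.

Before removing any genera, I will tabulate each exact archaeal variant's counts in brines and controls. Recurring variants absent from laboratory and field controls will enter the model as probable residents. Those similarly represented in blanks, or lacking suitable controls, will be reported as unresolved in origin. If all the methanogens fall in that group, I will tell the operator that methanogenic hydrogen loss remains an open question.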